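**Imaging core: advice on indicator assays**

A flat KIM-1 trace from a kidney chip is easily read as proof that a compound is harmless. Direct staining may nevertheless show dead cells. This injury marker reaches the outflow only if cells express and shed it, and some compounds possibly suppress shedding. Even a successful positive control cannot exclude that.

Any assay that asks affected cells to perform an additional task will overlook those that don't, however well its control performs.

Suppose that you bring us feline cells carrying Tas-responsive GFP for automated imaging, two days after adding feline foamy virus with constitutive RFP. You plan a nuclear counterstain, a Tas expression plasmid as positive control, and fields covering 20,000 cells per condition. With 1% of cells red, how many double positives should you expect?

It is tempting to expect at least half of the 200 red cells. But GFP, like shed KIM-1, needs more than the initiating event: the viral genome must start making Tas from a weak internal promoter. Your plasmid bypasses that task, so it shows only that the indicator can respond. Silent or defective genomes may leave many cells red alone, making a sound infection look like a failure.

In HT1080 indicator cells with an RSV-driven marker, overlap by cytometry is about 10% at two days. That would give you only twenty double positives, although feline virus and imaging thresholds may give another figure.

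Please run a pilot plate, then divide 400 by its double-positive fraction to set your cell count. Provisionally allow 400,000 cells per condition. Export both red counts and the green share of red cells. Tell us if you switch to Tas-linked RFP, because it omits inactive infections, and inhibition should then appear as fewer red cells with overlap still high.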